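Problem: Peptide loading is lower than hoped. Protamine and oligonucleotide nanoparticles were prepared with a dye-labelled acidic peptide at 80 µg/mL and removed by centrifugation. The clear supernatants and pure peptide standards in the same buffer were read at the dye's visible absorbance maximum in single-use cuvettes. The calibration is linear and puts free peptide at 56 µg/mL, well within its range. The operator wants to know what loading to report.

Explanation: These readings arise because bound peptide leaves with the pellet, while free peptide remains and absorbs light in proportion to its concentration. Loading is obtained by difference.

When that concentration is measured by reversed-phase HPLC, part of an acidic peptide can stay in the system and appear in the next injection, especially from standards lacking protamine. That situation calls for an equal protamine addition to standards and separated supernatants, together with a carry-over check. Here, however, each solution was read in its own fresh cuvette. There is no shared injector or column to pass peptide from one measurement to the next, so the addition has nothing to correct.

Action: Use the existing calibration and the ordinary calculation:

Loading (%) = 100 × (1 − 56/80) = 30%.

Report that value with the variation among independent preparations. If the application needs more peptide per particle, work on the formulation, for example by varying the ratio of protamine to oligonucleotide, and measure the new batches in the same way.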